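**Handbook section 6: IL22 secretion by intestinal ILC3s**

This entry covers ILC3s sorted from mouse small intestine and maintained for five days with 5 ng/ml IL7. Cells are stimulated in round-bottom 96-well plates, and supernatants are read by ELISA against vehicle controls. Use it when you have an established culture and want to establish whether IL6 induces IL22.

1. Wash away IL7. It may enhance IL6 responses while leaving controls low, so subtraction cannot correct for it.
2. Test 0, 1, 10 and 50 ng/ml IL6 with and without 5 ng/ml IL7, because synergy remains unproven in ILC3s.
3. After 24 hours, subtract each arm's own control. The IL7-free response estimates IL6's independent effect, and any reproducible excess with IL7 suggests synergy.
4. Normalize to viable counts and confirm that both arms respond to IL23, because poor survival imitates synergy. If cells deteriorate, retain minimal IL7 and state that condition.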